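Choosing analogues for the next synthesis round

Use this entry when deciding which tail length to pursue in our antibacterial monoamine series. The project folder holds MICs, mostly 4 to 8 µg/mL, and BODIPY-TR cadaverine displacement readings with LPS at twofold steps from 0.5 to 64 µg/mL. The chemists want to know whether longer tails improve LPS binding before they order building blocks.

Fluorescence from such compounds can peak near the MIC and fall from about twice it, probably through quenching in amphiphile–LPS micelles. Top-dose scores could therefore favour the wrong tail.

1. Plot every full curve, because the turning point is poorly established and may vary with tail length.
2. Report declines beyond replicate error but omit them from fits, even with normal LPS-free controls, which cannot form mixed micelles.
3. Choose tails using equimolar points on the rising portions, starting between one eighth of the MIC and the MIC, where the signal better reflects displacement.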